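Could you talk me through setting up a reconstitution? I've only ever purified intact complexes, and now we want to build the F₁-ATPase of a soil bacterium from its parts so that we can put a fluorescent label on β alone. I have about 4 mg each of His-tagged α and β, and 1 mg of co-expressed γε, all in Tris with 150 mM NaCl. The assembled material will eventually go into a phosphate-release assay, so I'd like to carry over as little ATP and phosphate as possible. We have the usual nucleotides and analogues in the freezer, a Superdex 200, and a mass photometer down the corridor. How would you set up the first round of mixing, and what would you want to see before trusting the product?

I'd assemble with MgADP, which usually supports assembly without adding ATP or generating phosphate. Run MgATP alongside, since some F₁s assemble better with it. AMP-PNP is tempting, but can leave the ring one αβ pair short. That may not hold for your enzyme, so check any analogue against ATP.

Start with unlabelled β and freshly spun stocks. Mix 6 µM each of α and β with 2.5 µM γε in 250 µL of your buffer plus 1 mM nucleotide and 2 mM MgCl₂. That uses about 80 µg each of α and β. Leave it for an hour at room temperature, or overnight if assembly is poor.

Screen by mass photometry, diluting to 20 nM in assembly buffer just before measuring, then run the Superdex at room temperature, as F₁ can be cold-labile. Try an aliquot in nucleotide-free buffer, and include MgADP if it dissociates. If only ATP works, use it, since the column removes free ATP and phosphate.

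I'd want to see:

- A dominant species near 370 to 380 kDa, depending on your sequences, that survives overnight. One near 270 kDa suggests α₂β₂γε.
- All four subunits in that peak by SDS-PAGE, since the column won't resolve α₃β₃ from F₁.
- ATPase activity well above β alone, with negligible signal in a no-ATP blank.

Low activity may reflect inhibition by retained MgADP or ε, so try 0.1 to 0.3% LDAO before rejecting a batch. Once this works, label β, remove the free dye before mixing, and check that mass, yield and activity match.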